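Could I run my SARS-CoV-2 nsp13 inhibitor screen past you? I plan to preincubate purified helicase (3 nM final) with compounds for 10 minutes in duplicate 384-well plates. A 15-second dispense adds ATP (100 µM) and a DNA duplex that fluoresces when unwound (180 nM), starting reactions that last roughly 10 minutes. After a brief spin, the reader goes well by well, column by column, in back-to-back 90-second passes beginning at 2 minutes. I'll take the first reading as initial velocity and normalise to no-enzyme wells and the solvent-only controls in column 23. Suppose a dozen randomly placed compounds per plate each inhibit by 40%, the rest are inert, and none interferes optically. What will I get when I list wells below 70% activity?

A single reading measures accumulated product, so I need to know each well's age. The dispense staggers starts by only 15 seconds, but the reader reaches column 1 at 2 minutes and column 23 at about 3.4 minutes.

Is that enough to matter? With roughly linear progress, an inert well in column 1 scores 2/3.4, or about 59%. Dispensing in the same direction raises that only to about 63%. The apparent activity then crosses 70% somewhere around columns 5 to 7. Curvature would shrink the affected band, and strong curvature could lift it to around the cutoff, but these readings fall in the first third of the reaction. Duplicates won't help, because both plates share the gradient.

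The real inhibitors should score roughly 35% to 60%, depending on position, so I would still expect to recover them.

My expectation is a list containing the dozen true inhibitors among dozens of inert compounds, roughly up to a hundred per plate, concentrated in the earliest columns. I would instead fit each well's slope over the first few passes, using its actual timestamps and staying in the linear range, and scatter solvent controls across the plate. The inhibitors should then sit near 60% and the rest near 100%.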